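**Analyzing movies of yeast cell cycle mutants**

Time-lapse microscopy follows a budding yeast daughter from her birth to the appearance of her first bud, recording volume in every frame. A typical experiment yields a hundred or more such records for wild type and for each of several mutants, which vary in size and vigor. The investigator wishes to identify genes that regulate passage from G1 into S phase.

Compare strains by G1 duration among daughters born equally large. Within each birth-volume class, calculate the mutant's median minus the wild type's, then average across classes. Negative scores suggest loss of an inhibitor, and positive scores loss of an activator.

Duration is preferred because it is nearly insensitive to growth rate at doubling times of 86–124 minutes. Volume gain falls as growth slows, creating false inhibitor mutants and obscuring delayed ones. Extending this nutritional relationship to mutants is an assumption, so confirm that wild-type timing holds on carbon sources giving comparable growth rates.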